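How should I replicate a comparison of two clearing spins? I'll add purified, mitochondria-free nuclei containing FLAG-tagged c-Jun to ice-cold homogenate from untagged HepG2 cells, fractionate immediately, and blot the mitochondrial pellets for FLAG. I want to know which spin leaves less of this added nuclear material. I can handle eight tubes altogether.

You're inferring origin from one marker, which overstates carryover whenever the collected material has its own supply. HepG2 mitochondria do contain c-Jun and Jun-D, which is why ordinary purity blots need a structural marker such as histone H3.

Your blot, however, detects the tag. The mitochondria come from untagged cells, so every tagged molecule in the pellet must have arrived with the added nuclei. The band measures what you intend.

Use a standard paired design. Prepare four independent homogenates, add nuclei to each, mix, and split between the two spins. Load equal protein with each pair side by side, quantify FLAG within the linear range, and compare within pairs, counting four replicates.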